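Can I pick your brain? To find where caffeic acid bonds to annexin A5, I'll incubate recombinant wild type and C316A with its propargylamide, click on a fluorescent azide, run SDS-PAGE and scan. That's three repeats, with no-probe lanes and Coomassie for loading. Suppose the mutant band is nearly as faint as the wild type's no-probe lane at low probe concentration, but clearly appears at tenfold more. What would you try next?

Let's draw the chemistry first. The catechol can oxidise to a quinone, which reacts readily with thiols and more slowly with lysine or histidine. Cys316 is annexin A5's only cysteine. Losing nearly all labelling at low probe, then seeing some at tenfold more, is just what we expect from one preferred site plus slower secondary reactions.

Could the propargylamide be a misleading stand-in? It removes a negative charge, which may shift affinity, but it keeps the catechol and conjugated double bond. To change our site assignment, it would have to redirect attachment away from some other residue that caffeic acid prefers. With one thiol as the outstanding nucleophile, that is unlikely, and competition will test it.

Could the mutant simply be misfolded? A single cysteine-to-alanine change is mild, and it would have to hide a different reactive site almost completely. Loss of the thiol itself is much the simpler explanation.

So we take Cys316 as the preferred attachment site, and the high-dose mutant band as weaker labelling elsewhere. Next, we preincubate wild type with a series of caffeic acid concentrations, up to roughly a hundredfold excess, and add probe at the low concentration, removing free compound before the click step. We expect the band to fade. Then we digest wild type treated with unmodified caffeic acid and use LC-MS/MS to look for an addition of about 178 Da on Cys316. Mapping the mutant's secondary sites is worthwhile only if those higher concentrations matter biologically.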